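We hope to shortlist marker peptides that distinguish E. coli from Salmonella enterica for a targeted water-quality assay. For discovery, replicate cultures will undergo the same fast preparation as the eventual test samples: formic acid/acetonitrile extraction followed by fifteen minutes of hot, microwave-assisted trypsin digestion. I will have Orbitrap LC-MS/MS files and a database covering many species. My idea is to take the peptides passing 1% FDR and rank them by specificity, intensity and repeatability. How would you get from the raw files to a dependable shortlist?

Your ranking depends on which peptides the search is allowed to find, so establish the missed-cleavage limit first. Many products of this digest span three to five uncut sites. Under the standard limit of two, they never receive a score, and you would be choosing from less than half of the identifiable peptides with no indication of it. You could also select a short marker without seeing that the same stretch of protein is present in longer forms.

A limit of five typically provides two to three times as many peptides at equal FDR. This is established for these organisms digested in diluted guanidine and searched with MiCId, so the comparison below matters all the more if your buffer or software differs.

1. Configure a first search for five missed cleavages and peptides up to 6,000 Da. Make sure no length or charge filter undoes that choice.
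2. Graph the neutral masses of all precursors that were fragmented, including the unassigned ones. If the proportion beyond 3,000 Da greatly exceeds that of a conventional digest, take it as a hint of incomplete cleavage. A normal average charge does not exclude it.
3. Count peptides from representative files at limits of two, three, four and five, with 1% FDR and otherwise matching settings. Try larger limits if there is no plateau.
4. If the increase is large, cleavage is incomplete, and you should review the digest before committing to markers. Compare your protocol directly with a longer one, such as an hour at 50°C, which may or may not improve it. Use whichever you choose for both discovery and the final assay.
5. Apply your three ranking criteria, checking each candidate for overlapping longer forms. Do not assume that extra peptides will bring an equal improvement in telling the species apart.

Draw the shortlist from the higher-limit search if it identifies substantially more peptides. If it brings no gain, draw it from the search at two.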